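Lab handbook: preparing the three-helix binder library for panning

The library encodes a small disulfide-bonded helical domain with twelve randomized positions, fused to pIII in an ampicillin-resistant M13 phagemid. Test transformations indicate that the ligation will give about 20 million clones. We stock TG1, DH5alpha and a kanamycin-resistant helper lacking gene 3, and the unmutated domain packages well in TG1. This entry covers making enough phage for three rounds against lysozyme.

Produce this library in F-negative cells that already contain the helper genome. Superinfecting the TG1 library can give several logs less phage than the parent does, possibly because released particles enter neighboring cells through F pili and spread harmful variants.

1. Transform DH5alpha with helper DNA, select on kanamycin and prepare electrocompetent cells. Having no F pili, they are closed to both library particles and helper phage.
2. Electroporate the ligation into TG1, grow without helper and purify the pooled plasmid. This gives efficient cloning without releasing phage.
3. Electroporate the pool into the helper-carrying DH5alpha. This is the essential change. With N equally abundant clones, T transformants retain a fraction 1 − exp(−T/N), so collect 60 million to keep about 95%.
4. Let the cells recover, then grow them overnight in a non-baffled flask with 50 µg/mL ampicillin and 70 µg/mL kanamycin to maintain both plasmids. Use 32°C, which tends to yield more than 37°C.
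5. Pellet the cells and titer the supernatant on TG1, because titering requires pili. Expect 10^10 to 10^11 ampicillin-resistant cfu/mL. Kanamycin-resistant counts represent packaged helper and should be over 1,000-fold lower.
6. Calculate copies per clone as titer × volume / N. One milliliter supplies 500 to 5,000, so pan directly from buffered, blocked supernatant. Omitting PEG is a precaution against aggregates.
7. Recover selected phage in TG1, purify the plasmid and return to step 3, since harmful variants may remain.

The reinfection explanation is unproven, and the evidence covers few scaffolds. To check ours, superinfect small parent, library and mixed cultures. A mixture yielding far below its parent share indicates suppression, while a library that yields well can stay with superinfection. Sequence before and after packaging to detect losses, especially with larger libraries. Assess folding and display separately, because titer establishes neither.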